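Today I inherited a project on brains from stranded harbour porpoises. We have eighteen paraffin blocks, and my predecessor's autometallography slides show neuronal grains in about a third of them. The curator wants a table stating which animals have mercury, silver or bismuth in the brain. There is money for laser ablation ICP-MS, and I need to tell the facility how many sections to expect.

Most people would send just the stained animals, reasoning that a less sensitive instrument cannot find what the stain missed. But that sensitivity applies only to reactive inorganic deposits. Fish eaters take in methylmercury, which ablation would count and the stain could overlook.

So I will send adjacent sections from all eighteen. I will keep the staining results too, since blank maps cannot exclude tiny deposits. After checking the staining controls, I will have coded silver-107, mercury-201 and bismuth-209 maps scored against blanks, with doubtful silver checked against silver-109.

My table will distinguish positives by both, by stain only, by map only and by neither. For human locus ceruleus I would tentatively expect at least half the unstained cases to map something, usually silver. I cannot borrow that figure for porpoises, so I will calculate map-only animals over all unstained animals, with a binomial interval.

Double positives will still leave the grains unidentified. Following our cyanide protocol, I will pretreat a spare section with potassium cyanide and stain again. Losing the grains would favour silver, and keeping them would favour mercury or bismuth.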